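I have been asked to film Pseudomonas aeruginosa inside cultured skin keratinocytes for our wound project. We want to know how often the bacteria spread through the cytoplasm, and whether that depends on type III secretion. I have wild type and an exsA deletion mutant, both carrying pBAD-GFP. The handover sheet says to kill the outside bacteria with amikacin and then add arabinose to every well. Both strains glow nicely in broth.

A quick run could make wild type look too much like the vacuole-bound mutant. Inducing pBAD-GFP with arabinose can reduce type III secretion and cytoplasmic spread, however healthy the glow looks. I will give wild type a type III secretion promoter GFP reporter in place of that plasmid, without arabinose. Only the exsA mutant, which cannot activate the reporter, gets induced. My wild-type counts will then miss bacteria whose secretion system stays off, and I must say so. The evidence covers one background and construct, so I will first compare wild-type spread under both labels.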